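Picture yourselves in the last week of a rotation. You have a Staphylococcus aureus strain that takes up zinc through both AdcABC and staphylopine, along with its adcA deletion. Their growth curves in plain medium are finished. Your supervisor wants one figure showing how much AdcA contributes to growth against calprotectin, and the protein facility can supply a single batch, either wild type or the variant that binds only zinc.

Order the wild type. The variant sounds cleaner, but the manganese and iron it leaves behind seem to obstruct zinc uptake by staphylopine. Your mutant relies on that route, so it may develop a defect that native calprotectin would not cause. The mechanism is unproven, and you would need both proteins to check the effect in your strain.

Run a dose series, subtract blanks, and divide treated by untreated density to get R. Then plot 1 − R(mutant)/R(parent). Remember that changing a binding site changes the metals your cells live among.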